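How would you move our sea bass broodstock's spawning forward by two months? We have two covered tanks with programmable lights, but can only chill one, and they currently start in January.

I'd put the fish you want early in the chilled tank and run both daylength and temperature two months ahead, aiming for November. Light sets the timing, but sea bass need water below about 16°C to finish maturing and give good eggs. Leave the other tank on the natural cycle as your January fallback.

Start as soon as this season's spawning ends, because the fish need most of a year to respond.

- Compress the spring increase in daylength so that the longest day, about 15 to 16 hours, falls in late April.
- Then follow your natural curve two months early, reaching 12 hours in late July and about 9 hours in late October. Continue with that shifted calendar in later years.
- Keep summer water below about 22°C if you can. Start cooling in August, reaching about 16°C by early October and 13 to 14°C by November, and hold it there through spawning.
- Bring the broodstock diet forward too, feeding well from spring, since yolk deposition will begin in late summer.

Make the cover properly lightproof, because stray evening light can spoil the short days, and use about 200 lux at the surface with gradual dawns and dusks. Check now that the chiller can cope with your September water temperature and flow. Insulation and less incoming water will help.

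From mid-October, check males for milt and biopsy a few females every two to three weeks. If females reach oocytes of about 650 to 700 µm but don't spawn, give GnRHa at about 10 µg/kg and expect eggs roughly three days later. It won't help fish with immature ovaries, which need more time.

If gradual programming is awkward, a month of 15-hour days around April, with 9-hour days otherwise, also advances spawning, though the date is harder to predict. If you are starting after midsummer, expect only a partial advance this year, with the full two months the following season.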